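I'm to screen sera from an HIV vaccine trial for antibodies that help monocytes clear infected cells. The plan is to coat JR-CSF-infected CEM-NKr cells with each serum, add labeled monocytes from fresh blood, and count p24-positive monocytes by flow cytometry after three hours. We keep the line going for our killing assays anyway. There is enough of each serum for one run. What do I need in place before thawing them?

I need to settle the targets first. With primary monocytes and monoclonals, infected CEM-NKr cells can give no measurable uptake where infected primary CD4+ T cells give a clear signal, so I risk calling active sera negative. Labs disagree on this, which calls for a pilot here.

I'll give both targets to the same monocytes, each with a known active antibody, a matched irrelevant antibody and no antibody. The sera go on a target where the active antibody beats background. If there's no room for a pilot, I'll screen on infected primary CD4+ T cells.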